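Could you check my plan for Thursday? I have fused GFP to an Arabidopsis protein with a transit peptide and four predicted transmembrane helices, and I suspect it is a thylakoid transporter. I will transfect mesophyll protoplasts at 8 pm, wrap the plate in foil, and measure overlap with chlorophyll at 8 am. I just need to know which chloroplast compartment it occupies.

Leave half the cells unwrapped under growth lights. Darkness permits import but can stall thylakoid delivery, making even a hydrophobic protein look stromal. Keep both halves in W5 at 22 °C for 12 hours, ideally using donors on a reversed cycle so that incubation matches their daytime. Include stromal and inner envelope markers. If your fusion joins chlorophyll only in light, while the stromal marker stays separate, assign its compartment from the lit cells. Evidence for this effect is narrow, so let your two plates decide. If they match, use either.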